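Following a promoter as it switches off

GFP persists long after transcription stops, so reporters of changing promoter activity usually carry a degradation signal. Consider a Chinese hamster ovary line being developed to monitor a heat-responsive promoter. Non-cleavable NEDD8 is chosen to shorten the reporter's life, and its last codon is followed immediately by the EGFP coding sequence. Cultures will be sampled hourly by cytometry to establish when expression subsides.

This design needs a spacer between NEDD8 and EGFP. Joined directly, they make a protein that barely fluoresces in mammalian cells, so weak emission would be mistaken for efficient turnover. Eight intervening residues can restore brightness without sacrificing rapid degradation.

Evidence across hosts is limited, so test the hamster cells themselves. Induce expression, block degradation with a ubiquitin E1 inhibitor, and divide the resulting gain in mean fluorescence by the gain in immunoblot signal. If this falls severalfold below the value for a proven destabilized GFP on the same blot, change the spacer.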